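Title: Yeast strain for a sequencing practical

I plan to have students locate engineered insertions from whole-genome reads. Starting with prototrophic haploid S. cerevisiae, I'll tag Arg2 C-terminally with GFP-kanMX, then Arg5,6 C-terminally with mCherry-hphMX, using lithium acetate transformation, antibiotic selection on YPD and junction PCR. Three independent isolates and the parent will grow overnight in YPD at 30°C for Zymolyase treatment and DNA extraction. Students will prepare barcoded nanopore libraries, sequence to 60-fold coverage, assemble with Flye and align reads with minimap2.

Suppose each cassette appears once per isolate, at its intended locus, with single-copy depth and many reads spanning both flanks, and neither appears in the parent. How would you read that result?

C-terminal tagging works best when a protein stays in one piece and has a free end it can spare, so let's look at these targets. Arg5,6 is a precursor cleaved in mitochondria into two enzymes, meaning mCherry would follow only the reductase portion. Arg2 associates with the kinase portion, and a tag could disturb its activity. We would worry about that if we were interpreting fluorescence or arginine synthesis. Here, however, we only need DNA, and both selection and growth use YPD, which supplies arginine. Even an arginine auxotroph should serve.

Next, kanMX and hphMX share promoter and terminator sequences, so the second cassette could recombine into the first and replace its marker. We would then see kanMX missing and hphMX at ARG2. Instead, we find each cassette at its own intended locus in all three isolates, which argues strongly against that event.

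Could those shared sequences fool the software? Short reads lying within them would be ambiguous, but long reads spanning both flanks tie each cassette to unique chromosomal sequence. Flye might collapse a tandem insertion, yet that would leave increased depth and overlong inserts in the spanning reads. An extra copy elsewhere should likewise raise depth and create new junctions, which we would be unlikely to miss at 60-fold coverage in a haploid. Nanopore base errors could obscure a small frameshift, but would hardly misplace an insertion several kilobases long. The negative parent also argues against substantial barcode mixing.

I would read this as one correctly located copy of each cassette in every isolate, and go ahead with the practical as planned. The result does not establish that the tagged proteins function, but students do not need that to locate the insertions. I am confident that the risk of a misleading assignment is low.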